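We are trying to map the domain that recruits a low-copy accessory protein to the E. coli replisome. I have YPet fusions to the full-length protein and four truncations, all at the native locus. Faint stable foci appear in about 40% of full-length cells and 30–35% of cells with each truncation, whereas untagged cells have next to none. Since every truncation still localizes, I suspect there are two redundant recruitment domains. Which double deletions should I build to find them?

A fluorescent protein expressed at low levels can form apparently immobile foci without being fused to anything, sometimes in about 30% of cells. Your truncations may therefore all have lost recruitment, or even the full-length protein may have none that you can detect. Untagged cells cannot distinguish these possibilities from redundancy. Findings differ between laboratories and the cause is unclear, so establish your own baseline before making double deletions.

1. Build the complete deletion, leaving only YPet under the gene's transcription and translation signals. This strain matters most. Compare its brightness and growth with those of every fusion, and make another control if you ever change promoters. Do not substitute my round figure for a measurement.

2. Include tagged replisome subunits of known stoichiometry, such as DnaX at several copies and HolA at one. If only the multicopy subunit clears background, a truncation retaining one molecule per fork would look negative.

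3. Prepare non-replicating samples by washing stationary-phase cells into salts. Verify that they are not growing and that DnaX foci drop to background. I would avoid temperature-sensitive replication mutants because 42°C can reduce foci by itself.

4. Count stable and transient foci separately across independent experiments. For each construct, compare its stable fraction f with the YPet-only fraction b. Assuming independent sources, (f − b)/(1 − b) approximates the fraction with specific foci. Replicates can differ by several percentage points, as much as some of your constructs do.

5. Accept recruitment only where a construct exceeds both YPet alone and its non-replicating sample. An excess that persists without replication leaves fork binding unresolved. Midcell or quarter-cell positions add little, since the chance expectation, window length divided by nucleoid length, is often high.

If the full-length protein passes, map domains by loss of that excess, and pursue redundancy only if the truncations retain it. If it fails, report no binding detected at your calibrated limit. Sparse or brief binding would remain possible, but this assay could not map it.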